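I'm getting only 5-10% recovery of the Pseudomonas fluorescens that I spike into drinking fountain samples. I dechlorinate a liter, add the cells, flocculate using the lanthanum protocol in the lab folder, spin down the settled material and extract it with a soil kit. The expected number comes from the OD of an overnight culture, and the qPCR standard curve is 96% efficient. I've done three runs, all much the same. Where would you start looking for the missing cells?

Start with the expected number, since OD conversions can be severalfold out and ignore extraction losses. Extract the same spike directly, alongside a run in which you keep every fraction.

1. If the direct spike also reads 5-10%, the problem is the estimate or extraction. Check by plate count, allow for target copies per genome, and calculate recovery against the direct spike.
2. If filtered supernatant holds the signal, capture is poor. Lanthanum alone can fail in non-autoclaved tap water, probably from low alkalinity. Add 20 mM sodium bicarbonate (1.68 g/L) before the lanthanum, rather than adjusting pH, and decant gently. The gain depends on species, so recheck both fractions.
3. If cells added to blank floc read lower than the direct spike, lanthanum may be binding DNA or inhibiting PCR. A tenfold dilution reveals inhibition. For binding, dissolve the floc with EDTA before lysis.

If losses persist, filter the liter through a 0.22 µm membrane and extract that instead.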